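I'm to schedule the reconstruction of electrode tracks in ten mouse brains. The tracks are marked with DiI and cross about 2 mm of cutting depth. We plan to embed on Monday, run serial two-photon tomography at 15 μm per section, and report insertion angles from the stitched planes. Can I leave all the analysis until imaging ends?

An insertion angle compares an early plane with a late one, so I'm trusting their origins to coincide. Yet shifts too small to notice between neighbours add up if they favour one direction. These stacks can wander a few hundred microns, largely along one axis, probably under the blade's repeated push. Every track would gain a lean that way, and I'd blame the surgery. Aligning on tissue later couldn't distinguish that from a slanted insertion.

So part of the analysis has to begin on Monday. I'll add fluorescent agarose beads, about 90 μm across, enough for a few hundred per plane. Each spans several sections and should keep one lateral centre throughout. I'll match those centres between planes, solve jointly for every plane's offset, and subtract before fitting tracks. I'll leave a gap after the first brain to confirm that beads withheld from the fit stand upright.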